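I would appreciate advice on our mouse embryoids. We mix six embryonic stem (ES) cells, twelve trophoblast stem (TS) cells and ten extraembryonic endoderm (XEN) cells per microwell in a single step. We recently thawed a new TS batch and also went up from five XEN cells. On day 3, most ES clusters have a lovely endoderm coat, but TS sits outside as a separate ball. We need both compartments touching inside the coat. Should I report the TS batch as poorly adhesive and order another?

Blaming the TS batch now could condemn healthy cells, because doubling XEN can produce this arrangement without any change in adhesion. XEN normally binds ES more strongly than TS does. Five XEN cells cannot cover the cluster during sorting, so TS attaches and XEN later spreads over both. Ten can close around ES first.

Keep the new TS batch, with six ES and twelve TS cells per well, and run four, five, seven and ten XEN cells side by side. Start fresh, since sorting is largely over after a day and your present aggregates are unlikely to recover.

Stain all three lineages on days 1 and 3. Expect incomplete coats on day 1 at a suitable dose. Choose the dose that gives direct ES–TS contact with XEN around both by day 3, bearing in mind that most wild-type aggregates will still be imperfect.

Other labs have seen mixed results, so use this comparison to check the explanation. If TS stays outside even with little XEN, compare ES–TS doublet contact angles between your old and new batches.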